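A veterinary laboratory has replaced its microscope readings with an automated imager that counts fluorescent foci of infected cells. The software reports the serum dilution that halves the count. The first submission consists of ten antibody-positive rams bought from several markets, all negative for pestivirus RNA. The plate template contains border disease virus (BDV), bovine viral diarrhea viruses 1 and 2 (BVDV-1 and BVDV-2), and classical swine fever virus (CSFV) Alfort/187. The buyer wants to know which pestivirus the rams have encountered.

**Question 1. If BDV gives the highest titer on this template, is the matter settled?**

No. Alfort/187 belongs to CSFV genotype 1 and cannot stand for the whole species. Antibodies to a CSFV-related ovine pestivirus can neutralize genotype 2 strongly, yet neutralize genotype 1 less well than BDV. BDV then comes first because the better match was never on the plate. More precise counting cannot correct that omission.

**Question 2. How should the laboratory set up and calculate the test?**

The decisive change is to put genotype 2 CSFV in the initial run, through an authorized laboratory if necessary. Waiting for a high Alfort/187 titer would miss these animals. Keep Alfort/187 and add preferably two genotype 2 strains, such as Diepholz and Catalonia01, since one serum can differ severalfold between them. Include BVDV-1, BVDV-2, two BDV strains of which one is local, and the ovine virus if available.

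Titrate everything in parallel to the same endpoint, allowing for titers in the tens of thousands. For each ram, keep the highest titer within each species, without averaging genotypes. Divide the top species' value by the second. A ratio of four or more identifies the closest match, and animals from the same source should agree.

**Question 3. What can be reported, and how is it checked?**

Report probable BDV only if its lead also holds over genotype 2 CSFV. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related ovine virus and ask the veterinary authority to exclude CSFV itself. Neither these titers nor a supportive CSFV E2 blocking ELISA can separate the two.

The pattern rests on little evidence, its specificity is unknown, and old or mixed infections may differ. Check it by sequencing RNA from placentas, fetuses or weak lambs in the source flocks, because CSFV PCR targeting the 5′ untranslated region can also cross-react.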